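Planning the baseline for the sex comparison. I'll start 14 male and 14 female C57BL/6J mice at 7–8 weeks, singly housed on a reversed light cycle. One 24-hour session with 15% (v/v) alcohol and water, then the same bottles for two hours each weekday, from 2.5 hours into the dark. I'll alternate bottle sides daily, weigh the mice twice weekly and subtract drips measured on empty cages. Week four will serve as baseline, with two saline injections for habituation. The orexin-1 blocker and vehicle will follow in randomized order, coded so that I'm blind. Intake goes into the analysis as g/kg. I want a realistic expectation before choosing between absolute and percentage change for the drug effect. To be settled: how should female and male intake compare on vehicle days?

Female C57BL/6J mice generally drink more alcohol per kilogram than males, including in short sessions during the dark phase. They often take similar volumes while weighing less. As a rough illustration, 0.5 ml of 15% alcohol contains about 0.06 g, which is 2.8 g/kg for a 21 g female and 2.1 g/kg for a 28 g male. By week four intake should be fairly stable, and saline habituation should limit any dip after vehicle injections.

Having water available could keep some mice below binge-level blood alcohol. That bears on whether I call this binge drinking, but to change the sex comparison it would have to draw females away from alcohol much more than males. Both sexes have the same choice, and females' higher intake is also typical of two-bottle access, so the water stays.

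A higher baseline does affect the choice of scale. A 30% reduction would remove about 0.8 g/kg in that female and 0.6 g/kg in that male, making equal proportional effects look different. I'll use percentage change from each mouse's own vehicle intake to compare drug sensitivity, and report absolute g/kg alongside.

On vehicle days, females should drink more than males in g/kg, by roughly 20–50% on average, with some overlap between individuals.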